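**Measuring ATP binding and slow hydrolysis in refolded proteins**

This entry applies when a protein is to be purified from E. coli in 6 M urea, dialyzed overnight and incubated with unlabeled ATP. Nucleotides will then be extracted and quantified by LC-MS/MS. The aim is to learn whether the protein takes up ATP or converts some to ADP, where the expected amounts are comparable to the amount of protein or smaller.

Each peak sums the nucleotide derived from added ATP, any present in the protein preparation, and any picked up during extraction or injection. Denaturing purification does not guarantee a zero baseline, since refolded Synechocystis PspA can show ATP and ADP without an addition. Retention of host nucleotide is one explanation that has yet to be tested. Other proteins and batches may differ, so check yours.

1. Reserve protein that will never receive ATP. This is the essential expense, because an ATP-only blank says nothing about what accompanies the protein.

2. Extract two amounts of it in replicate, plus buffer alone, using fresh reagents. Two amounts reveal whether signal follows protein.

3. Obtain a clean solvent blank, then inject these extracts before standards or treated samples, which could leave carryover.

4. Spike the extracts with trace ATP and ADP. If the spikes are undetectable, improve sensitivity and repeat, because an empty trace would mean nothing.

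5. Read the unspiked results. If blanks contain nucleotide, remove the contamination and repeat. If signal exceeds the blanks and rises with protein, it belongs to the preparation, although its origin stays open, so measure every batch. If nothing appears, leave that batch uncorrected.

6. Run protein with ATP, the same batch without ATP, and ATP alone under identical handling. The two controls cover the preparation's content and spontaneous hydrolysis, respectively.

7. Place buffer blanks among the treated samples during both extraction and injection. Blanks run separately cannot catch transfer from those samples.

8. Where the preparation's content would affect the result, try subtraction first. For each nucleotide, take moles per mole of protein in the treated sample minus moles per mole in the untreated sample. One-for-one replacement of bound nucleotide leaves this difference unchanged, so enter it in your records as net gain.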